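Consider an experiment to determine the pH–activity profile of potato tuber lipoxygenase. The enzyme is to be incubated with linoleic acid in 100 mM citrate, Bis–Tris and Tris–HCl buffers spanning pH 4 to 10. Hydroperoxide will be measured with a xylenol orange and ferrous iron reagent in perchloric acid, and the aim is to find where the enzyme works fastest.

Assay a known hydroperoxide concentration in every buffer at every pH before comparing activities. Excess acid does not equalize the response: with 440 mM perchloric acid, cumene hydroperoxide gives about double the signal in Tris at pH 10 as at pH 8. One shared curve can thus misplace the optimum. Test the enzyme's own product using fresh triplicate dilutions, one reagent batch and individual buffer blanks, keeping signals linear and well above background. Where responses disagree, the logical, though unproven, correction is separate calibration. Convert those samples using standards in their own buffer batch and pH.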